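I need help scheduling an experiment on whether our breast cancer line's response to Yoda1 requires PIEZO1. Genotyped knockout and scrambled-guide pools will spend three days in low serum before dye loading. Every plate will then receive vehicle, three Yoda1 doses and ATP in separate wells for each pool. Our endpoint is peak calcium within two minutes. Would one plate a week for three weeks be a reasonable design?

Whenever a calcium assay supports a claim of target dependence, I look at how far the claim reaches. Days in a compound can allow effects that minutes of recording miss. With Yoda1, late protein changes often disappear after PIEZO1 knockout but sometimes partly remain. Experience differs between labs, so you would check such endpoints individually.

Here the three days pass before any Yoda1 is added. Exposure lasts two minutes, and the calcium peak is itself the response you want to explain. You measure it directly in both genotypes, at every dose and passage.

Your schedule is fine. Use an independent culture each week, average replicate wells, and test the genotype-by-treatment interaction with week as a block. If knockout removes the Yoda1 peak and spares the ATP peak, report that the calcium response requires PIEZO1.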